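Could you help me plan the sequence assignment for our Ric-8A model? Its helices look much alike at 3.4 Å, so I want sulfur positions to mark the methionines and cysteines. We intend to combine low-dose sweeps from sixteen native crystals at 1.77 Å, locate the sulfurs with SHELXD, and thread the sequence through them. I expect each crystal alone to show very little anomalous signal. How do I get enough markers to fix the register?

The customary route is to pool the sweeps in AIMLESS and search the result, but with weak Ric-8A data a mostly default run loses the anomalous signal. Almost none of the resulting sites are correct, so they cannot anchor a sequence. Merging those same observations with phenix.scale_and_merge makes roughly nine sulfurs in ten findable.

Start from the unmerged intensities of all sixteen crystals and run phenix.scale_and_merge on them together. Include crystals whose own anomalous correlation is near zero. If sweep lengths differ greatly, set minimum_datafile_fraction=0.05 so that the short ones stay in.

Next, run SHELXC, cut the data where d″/σ drops to about 1.3–1.4, and allow SHELXD up to 10,000 trials. Take sites from a distinct high-scoring group on the CCall versus CCweak plot, and confirm them by density modification.

Expect a few sulfurs to be missing, so do not shift a helix because one marker is absent. Assign the register where several confirmed sites match the spacing of methionines and cysteines in the sequence, and build outward from there.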